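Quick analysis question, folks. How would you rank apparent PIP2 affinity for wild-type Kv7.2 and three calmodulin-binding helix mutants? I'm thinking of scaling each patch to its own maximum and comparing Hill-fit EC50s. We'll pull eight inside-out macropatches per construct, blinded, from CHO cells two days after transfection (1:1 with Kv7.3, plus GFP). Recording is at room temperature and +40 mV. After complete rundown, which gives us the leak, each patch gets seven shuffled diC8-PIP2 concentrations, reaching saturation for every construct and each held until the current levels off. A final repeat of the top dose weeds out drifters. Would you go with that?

The diC8-PIP2 travels from the perfusion line into the inner leaflet and then onto the channel. Some may stick to tubing or be dephosphorylated in the patch, so bath concentration is only a proxy for what the channel sees. But those losses should be similar across constructs, and holding each dose to a plateau allows partitioning to settle. That is adequate for an apparent affinity.

Could native PIP2 add to the dose? Complete rundown leaves too little to support measurable opening and supplies each patch's own leak. Could lipid linger from the previous application? The short chains wash out readily, and shuffling keeps any residual carryover from consistently favouring one end of the curve.

The subunits have their own route to the patch. Calmodulin-binding mutants can be retained inside the cell, reducing channel number, but scaling to each patch's maximum removes that difference. Might Kv7.3 then carry the current alone? Wild-type Kv7.3 homomers conduct very little, and CHO cells have little background potassium current, so a substantial PIP2-dependent macroscopic current should come mainly from heteromers.

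Calmodulin itself may leave after excision, perhaps faster from the mutants. That is a risk for mechanistic interpretation, since a shift could reflect altered calmodulin occupancy as well as altered lipid contacts or gating. Apparent affinity does not claim to separate these. Continuing loss during the series is also reasonably covered: the repeated top dose catches a changing maximum, while shuffled order tends to turn gradual sensitivity changes into scatter.

Finally, the current becomes a fraction of its maximum. This would mislead if a weak mutant were scaled to a response still on the rising part of its curve, but every construct reaches saturation. A lower maximal open probability disappears on scaling without moving the fitted midpoint. Seven concentrations can support that fit, and eight blinded patches give a reasonable estimate of its variability.

Yes, I would go with it. Fit each normalized patch, compare log EC50s across constructs, and rank them as far as the uncertainty in their differences allows.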